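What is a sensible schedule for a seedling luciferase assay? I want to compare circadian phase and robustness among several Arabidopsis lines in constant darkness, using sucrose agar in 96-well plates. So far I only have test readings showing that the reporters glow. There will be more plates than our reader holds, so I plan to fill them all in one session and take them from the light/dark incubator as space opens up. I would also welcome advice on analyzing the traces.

Start recording each plate at dusk on the day you fill it. Additional light/dark cycles in the wells can make the subsequent rhythms more damped and their periods more variable. Over the first few cycles, phase can slip about an hour per cycle, and after three you might be unable to fit roughly a quarter of the seedlings. Your queue could therefore create apparent differences between lines.

1. Do all entrainment on the growth plates. Move seedlings at about six days old, toward the end of the light period.

2. Give every group equal time in the wells. For later reader slots, sow and transfer later.

3. If a treatment needs cycles in the wells, first run solvent controls with zero, one, two and three cycles, all the same age at recording. Use the shortest stay that works. Divide the number of fits you need by the fraction successfully fitted to find how many seedlings to load.

4. Apply FFT nonlinear least squares to one shared window spanning three or more cycles. Use the second circadian peak for phase and the standard deviation of period for precision.

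5. State the percentage of failed fits. Mean relative amplitude error (RAE) among fitted seedlings leaves out the weakest rhythms, so also count each failure as 1: inclusive mean = (sum of fitted RAEs + number of failures) / total seedlings. Larger values mean poorer rhythms.

6. Plot these measures and damping against days in the wells. If controls decline, a treatment that seems to strengthen or advance rhythms may partly be preventing the decline. Salicylic acid can do this, but it can also shorten period, so it is not a neutral remedy.

The cause is unknown, and confinement has not been clearly separated from age. The evidence comes from one laboratory, mainly using CCR2:LUC for robustness, so run the pilot in step 3 before assuming the same for constant light, sucrose-free medium or larger vessels.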